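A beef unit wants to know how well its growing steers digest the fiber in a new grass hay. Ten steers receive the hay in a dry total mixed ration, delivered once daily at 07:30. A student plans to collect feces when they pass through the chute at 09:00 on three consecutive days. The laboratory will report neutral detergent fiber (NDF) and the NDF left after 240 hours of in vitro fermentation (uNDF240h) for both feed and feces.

**1. How is digestibility calculated, and what could distort it?**

On a dry matter basis, NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. In dairy cows fed this way, fecal uNDF240h cycles proportionally more than fecal NDF. Calculated digestibility therefore tends to be lowest 0–4 hours after feeding and near its peak at 12 hours. The 09:00 collection risks reading roughly one to three points low.

**2. Won't ten steers and three days average that away?**

No. Every sample comes from the same point in the cycle, so all would share the error.

**3. What should the student do instead?**

The provisional choice is 15:30, eight hours after feeding, or the average of 19:30 and the next 07:30 delivery. Those times rest on limited evidence from dairy cows, so the student should first measure the steers' own curve. That means sampling several animals every 2–3 hours around the clock, over three days, and choosing the hour that best matches their daily mean.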